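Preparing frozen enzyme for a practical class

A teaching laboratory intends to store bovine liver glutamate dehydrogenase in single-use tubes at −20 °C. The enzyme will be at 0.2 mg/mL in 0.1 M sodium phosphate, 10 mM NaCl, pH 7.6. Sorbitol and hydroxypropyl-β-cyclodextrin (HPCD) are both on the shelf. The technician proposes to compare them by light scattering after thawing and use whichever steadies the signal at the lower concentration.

That comparison favours the wrong additive. HPCD steadies the signal at only 1 mM, yet nearly all the enzyme still precipitates. Micron-sized aggregates are present from the outset, dominate the scattering, and simply grow no further. Although small amounts of HPCD benefit certain other proteins, this preparation requires 75 mM. At 50 mM, expect to lose about a third with HPCD, whereas sorbitol prevents the loss.

Judge protection by the amount that sediments. Thaw a tube, ultracentrifuge it, and measure the absorbance of the supernatant at 280 nm, A. Treat a never-frozen tube of the same composition likewise to obtain A₀. The fraction precipitated is 1 − A/A₀. To rank additives, repeat this from zero through submillimolar doses up to tens or hundreds of millimolar, and find the lowest dose of each that brings the fraction to zero.

For this buffer, concentration and single freeze, the protective dose is established. Make up the class stock with 50 mM sorbitol, and confirm size and activity on a thawed tube, since solubility alone guarantees neither.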